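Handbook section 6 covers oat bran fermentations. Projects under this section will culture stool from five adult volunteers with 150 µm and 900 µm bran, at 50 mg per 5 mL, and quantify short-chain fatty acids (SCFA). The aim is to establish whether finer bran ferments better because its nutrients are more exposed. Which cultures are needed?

Even non-nutritive glass beads modestly lift SCFA, finer ones more, in stool communities given 24 hours in minimal medium with 5% glucose. Bran comparisons alone therefore can't establish exposure.

1. Prepare 150 µm bead, 900 µm bead and bead-free cultures per donor, because labs get differing results and ours need checking.
2. Give all equal glucose, so food cannot explain differences.
3. Test 50 mg and 1.25 g of beads per 5 mL, because glass can offer less surface than bran.
4. Compare SCFA within donors, since communities vary. If fine exceeds coarse, withhold an exposure-only conclusion.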